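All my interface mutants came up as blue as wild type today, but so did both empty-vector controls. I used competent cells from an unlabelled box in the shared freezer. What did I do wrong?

You almost certainly used the wrong strain. Assuming this is the adenylate cyclase two-hybrid, you need a cya mutant such as BTH101 or DHM1. A strain with working cya and lac genes, such as BL21, turns blue regardless, so today's plates say nothing about your mutants.

1. Streak the untransformed mystery cells beside verified BTH101 on LB with 40 µg/ml X-gal and 0.5 mM IPTG, without antibiotics. If only the mystery cells turn blue, they are the wrong strain or a Lac-positive revertant.

2. Meanwhile, start fresh competent cells from a labelled stock. Choose a colony that is white on X-gal and IPTG, since Lac-positive variants do arise. BTH101 also grows on 100 µg/ml streptomycin, which is a useful extra check.

3. Retransform from your original minipreps, including wild type, the empty pair and the zip positive control. Grow at 30°C with both antibiotics and score at 24 and 48 hours, trusting the results only while the negative stays white.

If the mystery cells are white without plasmids, they could still be a cloning strain such as DH5α, so repeat in verified cells anyway. Should the empty vectors be blue there too, suspect mixed-up or contaminated DNA and return to sequence-checked stocks.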